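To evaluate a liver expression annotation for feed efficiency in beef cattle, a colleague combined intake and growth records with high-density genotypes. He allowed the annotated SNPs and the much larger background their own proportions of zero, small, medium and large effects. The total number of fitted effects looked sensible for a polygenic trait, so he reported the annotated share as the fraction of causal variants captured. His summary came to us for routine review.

The reported fraction does not follow from the fit. A model like BayesRC can get the total about right while dividing it wrongly, because background SNPs in linkage disequilibrium absorb weak signals. A flawless annotation may keep nearly all the fitted effects or well under half, and low heritability tends to make matters worse. Why datasets differ so much is poorly understood.

Our main request is that he test this in his own animals. He should create phenotypes from their genotypes, preserving sample size, heritability and class sizes, with the liver class containing all the causes. Further sets should place successively more causes in the background. After refitting several replicates per set, he should replace his single fraction with all the scenarios that recover his class-by-component counts. If these include full capture, the counts give no proof of a background contribution, nor of its absence.

He should also sum inclusion probabilities in 50 kb windows, since neighbours share signal. A well-supported large background effect, only weakly linked to annotated SNPs, would be better evidence of a missed locus.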